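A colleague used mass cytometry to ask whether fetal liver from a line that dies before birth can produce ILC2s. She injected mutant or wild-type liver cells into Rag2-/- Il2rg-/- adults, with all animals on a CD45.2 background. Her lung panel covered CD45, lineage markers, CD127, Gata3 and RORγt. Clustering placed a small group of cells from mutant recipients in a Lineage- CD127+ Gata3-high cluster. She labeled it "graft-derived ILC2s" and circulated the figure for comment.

The label claims more than this panel can show. Lungs of Rag2-/- Il2rg-/- mice can hold their own immature Lineage- CD127+ cells, some with high Gata3. Clustering uses only the markers supplied, so it could merge those cells with true ILC2s, and no channel here identifies the graft. Liver that makes no ILC2s at all could give this figure.

The most useful change is to add antibodies against ST2 and CD25, which the residual host cells lack. She should also run mice that received the same conditioning but no liver. The host population is known only from descriptive flow cytometry and does not turn up in every lab, so she needs to look for it in her own animals on this instrument.

Within the Gata3-high RORγt- cells, she should select ST2+ CD25+ events, confirming that ungrafted lungs have virtually none and wild-type grafts give plenty. Mutant counts and frequencies clearly above the ungrafted level would support her label. If the cluster lacks both markers, its source stays unresolved until she repeats the transfer with marked donors or genotypes cells sorted from a separate aliquot.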